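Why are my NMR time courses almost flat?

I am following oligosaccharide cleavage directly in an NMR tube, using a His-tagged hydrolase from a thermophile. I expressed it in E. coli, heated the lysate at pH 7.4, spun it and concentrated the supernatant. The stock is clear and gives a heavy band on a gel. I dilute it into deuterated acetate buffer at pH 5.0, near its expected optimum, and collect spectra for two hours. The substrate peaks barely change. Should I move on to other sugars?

Check the enzyme first. A clear, heat-enriched neutral stock can largely precipitate in acid, and your sugar peaks would simply look unchanged. Evidence for this comes from just one reductase, so spin a finished sample and run the pellet and supernatant on SDS-PAGE. If your hydrolase is in the pellet, skip heating and purify fresh lysate on nickel or cobalt resin. Elute at pH 7.4, desalt at that pH to remove eluent signals, and acidify only when filling the tube. Verify that it stays dissolved for two hours and cleaves a known substrate before rejecting any sugar.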